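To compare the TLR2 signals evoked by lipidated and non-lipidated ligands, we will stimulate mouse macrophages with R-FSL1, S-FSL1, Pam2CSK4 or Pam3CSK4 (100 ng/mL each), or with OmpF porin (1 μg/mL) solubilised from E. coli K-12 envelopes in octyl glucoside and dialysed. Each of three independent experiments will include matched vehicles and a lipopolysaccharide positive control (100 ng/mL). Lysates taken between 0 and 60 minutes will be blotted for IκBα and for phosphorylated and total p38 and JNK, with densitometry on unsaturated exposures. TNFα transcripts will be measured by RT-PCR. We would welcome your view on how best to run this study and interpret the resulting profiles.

OmpF sits tightly bound to lipopolysaccharide in the outer membrane, and octyl glucoside extraction followed by dialysis will not reliably separate them. Even 1% carryover by mass gives 10 ng/mL, ample to drive IκBα loss, p38 and JNK phosphorylation and TNFα transcription through TLR4. Co-extracted lipoproteins could also stimulate TLR2 itself. The synthetic lipopeptides carry little such risk, but the porin profile cannot be read as TLR2 signalling by a non-lipidated ligand, and neither vehicle nor LPS controls resolve this.

Run the time course in wild-type, TLR2-deficient and TLR4-deficient macrophages, measure endotoxin, and include a mock preparation from an ompF deletion strain. Credit OmpF only with TLR2-dependent activity exceeding that mock.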